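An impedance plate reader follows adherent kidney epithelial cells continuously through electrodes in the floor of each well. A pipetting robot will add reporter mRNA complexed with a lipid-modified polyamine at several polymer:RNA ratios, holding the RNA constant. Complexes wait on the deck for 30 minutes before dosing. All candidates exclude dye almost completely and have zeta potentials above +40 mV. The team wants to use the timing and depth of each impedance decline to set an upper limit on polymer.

Impedance falls when cells loosen, shrink or die. Reading that fall as a function of polymer alone assumes that every formulation reaches the well floor at the same rate. We can work out when that assumption fails.

A sphere of diameter d and excess density Δρ has a buoyant weight of πΔρgd³/6, with g the gravitational acceleration. At speed v in medium of viscosity η, it meets a drag of 3πηdv. Equating these gives v = Δρgd²/(18η). The time to fall through depth h is therefore T = 18ηh/(Δρgd²). At equal density, particles five times wider settle in one twenty-fifth of the time, which can turn days into hours.

With lipid-modified polycations, the widest particles may occur at the lowest ratio, since dispersion can demand more polymer than binding. Full encapsulation and high positive charge do not exclude this. The wells with least polymer could thus show the earliest decline and the strongest expression, and an upper limit alone would miss them.

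The run must therefore separate size from composition.

1. Program ratios of roughly two, four and eight times the dye-exclusion plateau.
2. Measure the diameters of robot-made samples after the full 30-minute wait, ideally also after dilution into medium. Flag micron-sized samples before interpreting any trace.
3. Pair each flagged sample with the same composition mixed at pH 5.4 to increase amine protonation. Add buffer-only and polymer-only wells. If diameter falls and the decline eases, aggregation is implicated. Confirm this with an independent viability assay.
4. In a parallel plate, image labeled RNA near 4, 8 and 24 hours. Coarse puncta and early uptake support sedimentation.
5. Rank the dispersed, tolerated formulations by functional delivery, and report a lower ratio limit if one emerges.

Settling remains an inferred mechanism with sparse evidence, and acidity may change more than diameter. Free polymer may still set the upper limit, and neither limit should be assumed to hold in suspension cultures.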